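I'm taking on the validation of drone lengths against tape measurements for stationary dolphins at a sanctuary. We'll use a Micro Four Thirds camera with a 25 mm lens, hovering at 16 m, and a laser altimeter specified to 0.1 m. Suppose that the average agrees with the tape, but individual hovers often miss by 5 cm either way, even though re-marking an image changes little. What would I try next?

Such noise would come from something that changes between hovers yet stays fixed within a picture. The distance reading that sets the scale fits that description. Any wobble in a reference measurement passes into the result as a fraction of that reference, so a short reference is a noisy one.

Mine is just 16 m of air, and misjudging it by about 0.3 m would shift a 2.5 m dolphin by the full 5 cm. If I trusted the specification, I'd blame the animals or descend for sharper pictures, and probably widen the scatter.

My next flight should be higher. Effective height error with this equipment is probably 0.3–0.4 m, and straight dolphins measure roughly two to three times more precisely from 40–50 m. I'd clean spurious readings from the laser log, account for tilt, and alternate separate hovers at 16 and 45 m over the same animals. The means should stay similar while the spread falls by half or more. If it does, and the rostrum and fluke notch remain visible, I'll adopt 45 m.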